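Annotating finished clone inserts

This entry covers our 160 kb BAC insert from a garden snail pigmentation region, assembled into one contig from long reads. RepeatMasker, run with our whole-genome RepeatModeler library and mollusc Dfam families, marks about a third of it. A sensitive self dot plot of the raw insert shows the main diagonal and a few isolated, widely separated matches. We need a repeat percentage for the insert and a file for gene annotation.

Use the existing RepeatMasker result. It would fall short if the sequence held long satellite arrays, which library discovery and the built-in short-unit search can both overlook. Such sequence needs a separate Tandem Repeats Finder run after hardmasking interspersed elements. Arrays, however, draw dense squares or closely spaced parallel lines on a dot plot, and this insert has neither.

1. Convert the RepeatMasker coordinates to zero-based BED and merge them, because overlapping hits would otherwise count some bases twice.

2. Divide the merged length by the insert length. Label this as a figure for the clone, since one region cannot represent the genome.

3. Apply the intervals with `bedtools maskfasta -soft`, which flags repeats while leaving their bases readable.

4. Predict genes on that file and compare them with any available transcripts, which provide independent evidence for exons.

5. Record the library and software versions beside any class percentages, because another pipeline may label the same elements differently.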